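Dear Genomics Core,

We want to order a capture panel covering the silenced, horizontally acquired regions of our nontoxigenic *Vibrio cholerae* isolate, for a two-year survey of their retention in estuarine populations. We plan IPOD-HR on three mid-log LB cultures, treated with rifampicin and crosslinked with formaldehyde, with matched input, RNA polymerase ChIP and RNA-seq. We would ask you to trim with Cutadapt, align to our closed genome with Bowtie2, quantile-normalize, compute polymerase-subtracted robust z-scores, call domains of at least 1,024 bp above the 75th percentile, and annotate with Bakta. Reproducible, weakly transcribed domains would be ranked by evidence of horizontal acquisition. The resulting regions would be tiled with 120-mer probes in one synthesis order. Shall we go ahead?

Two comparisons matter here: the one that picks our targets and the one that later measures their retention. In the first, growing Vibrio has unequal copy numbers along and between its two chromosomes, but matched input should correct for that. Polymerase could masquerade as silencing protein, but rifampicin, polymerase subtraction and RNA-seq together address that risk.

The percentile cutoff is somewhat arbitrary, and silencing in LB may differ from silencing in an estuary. We can accept LB as a working definition and lose a few borderline regions, but losing a whole class of targets would spoil the survey. Must silenced DNA score high at all? IPOD-HR measures recovery at a phenol-chloroform interphase, which depends on how a complex partitions as well as on how much protein is bound. Our AT-rich acquired regions are probably coated largely by one protein, H-NS, so they could share any bias. H-NS domains score positive in *E. coli*, but nothing in the plan establishes that for our isolate. If its complexes partition elsewhere, those islands would form troughs.

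An upper-quartile caller would miss them and still return a plausible list. Replicates would agree, and ranking could not restore regions never called. That is only a risk, but checking it needs no new samples, and we order probes once.

I would hold the order and call negative domains too, inverting the scores and applying the same 1,024 bp and 75th-percentile rules. We should require their depletion against input before polymerase subtraction, which can itself create troughs. Reproducible, weakly transcribed domains of both signs would then enter the ranking for tiling.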